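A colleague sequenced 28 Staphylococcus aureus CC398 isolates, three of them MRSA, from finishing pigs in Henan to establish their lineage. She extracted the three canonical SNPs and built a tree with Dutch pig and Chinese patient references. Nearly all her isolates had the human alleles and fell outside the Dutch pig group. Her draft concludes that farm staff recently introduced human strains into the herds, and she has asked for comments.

The conclusion does not follow yet. The SNPs and the tree establish the same limited fact, that these isolates lie outside the classic livestock lineage. China has another animal-adapted clade, decades old and including pig MRSA, which types as human. Her references contain no Chinese animals, so nothing in the tree identifies that clade.

The essential revision is to add Chinese animal genomes, especially methicillin-susceptible ones, which make up most of it. She should also add farm worker genomes, mask recombination and rebuild the core-genome tree. She can then map host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

Supported clustering with regional animal isolates, together with a missing or incomplete immune evasion cluster, indicates regional livestock ancestry. Finding tet(L) strengthens that reading, and lacking tet(M) does not undermine it. Isolates nested among human isolates, generally with immune evasion genes retained, are human-associated. Other placements stay unresolved.

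Until this is done, the draft should say "outside the classic livestock lineage" and drop the claim about staff.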